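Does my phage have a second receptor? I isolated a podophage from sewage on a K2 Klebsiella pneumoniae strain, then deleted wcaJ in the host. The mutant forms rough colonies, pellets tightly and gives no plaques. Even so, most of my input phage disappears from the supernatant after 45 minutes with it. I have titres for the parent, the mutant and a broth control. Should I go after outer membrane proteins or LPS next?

The usual move is to treat a rough mutant as capsule-free and assign leftover binding to another receptor. However, colonies and pellets show only that bulk capsule is gone. Even ΔwcaJ can keep large polysaccharide and adsorb most phage within an hour, while a similar-looking mutant binds almost none.

First, add at least one different capsule mutant. Extract polysaccharide from about 10⁹ CFU of each strain, including the parent, with hot phenol and water. Remove protein and nucleic acid, ethanol-precipitate, ultracentrifuge away LPS and dialyse. Run 12% SDS-PAGE, stain with alcian blue and look above 250 kDa.

Then measure adsorption at 10 and 60 minutes at matched densities, stopping the parent before progeny appear. Percent adsorbed is 100 × (1 − free titre / time-matched cell-free titre).

If binding climbs only where large polymer remains, suspect that polymer and confirm its identity with capsule antiserum. If binding persists without detectable polymer, test your other receptors with double mutants.

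The evidence is correlational and labs disagree, so let this comparison decide for your strain.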